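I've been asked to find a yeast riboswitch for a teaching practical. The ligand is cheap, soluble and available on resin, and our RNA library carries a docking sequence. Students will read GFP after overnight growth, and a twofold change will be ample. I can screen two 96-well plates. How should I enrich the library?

Capture-SELEX comes to mind, but it admits candidates on a property other than the one I want, and any such filter can exclude excellent ones. Aptamers whose docking sequence is folded away never stick to the beads. The strongest regulator may be among them, recoverable by combing late column pools for rare clones.

That hurts when the goal is maximum regulation. I need only twofold, and two plates would give me poor odds of finding a rarity anyway. Efficient enrichment of moderate switches is exactly what capture offers.

So I'll use it alone: about seven rounds, with five-minute elutions in 100 µM ligand. I'll clone rounds five and seven, screen a plate of each and retransform the hits.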